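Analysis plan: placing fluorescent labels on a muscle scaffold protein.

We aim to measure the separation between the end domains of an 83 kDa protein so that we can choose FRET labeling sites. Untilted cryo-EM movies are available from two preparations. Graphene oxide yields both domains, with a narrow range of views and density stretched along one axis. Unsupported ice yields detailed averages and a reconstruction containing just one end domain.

Stretched density could misplace labels, so we will first seek complete molecules concealed by the truncated majority in unsupported ice. Starting from all picks, we will exclude dominant partial classes and repeatedly reclassify the remainder in 2D with more classes, since 3D sorting may discriminate less well. Detailed classes containing both domains will join the graphene oxide particles if their orientations are complementary. Because this approach is little tested, measurement will await verified isotropy. If missing views are not recovered, we will pilot 30–35° tilting, which sacrifices signal but sometimes helps at this size.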